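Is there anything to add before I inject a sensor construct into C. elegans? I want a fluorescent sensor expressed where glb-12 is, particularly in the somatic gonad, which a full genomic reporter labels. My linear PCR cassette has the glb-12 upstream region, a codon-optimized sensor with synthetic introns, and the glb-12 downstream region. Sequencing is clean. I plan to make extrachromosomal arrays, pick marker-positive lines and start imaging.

Picking by marker alone would pass lines with no usable gonad signal. The glb-12 flanks need the native introns for somatic gonad expression, and synthetic introns do not substitute.

You can skip recloning. Amplify intron 1, introns 2 and 3 together, and intron 4 from genomic DNA. Purify the three products and co-inject each at 2–6 ng/µL with your cassette at 50 ng/µL and your marker. They presumably join the same array. The benefit has not been quantified, so compare gonad fluorescence with the genomic reporter and with lines lacking the fragments.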